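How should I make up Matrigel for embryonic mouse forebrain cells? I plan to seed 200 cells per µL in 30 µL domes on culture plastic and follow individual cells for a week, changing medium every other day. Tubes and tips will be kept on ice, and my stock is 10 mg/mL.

Premature gelling is the common worry, but your chilled equipment takes care of it. The other question is whether a generous dose could overshoot, as when too much tumour-conditioned medium spoils flow through cultured vessels, probably by overstimulation. Something similar can happen with these cells in cortical cavities, where one part Matrigel to four of medium may fill better than richer mixes. Evidence across labs is mixed, so that use calls for a pilot.

However, such thin gel is used amid packed cells and cavity walls, which may support it. Your sparse domes must stand alone through medium changes, exactly what standard firm-gel guidance is for. Use two parts Matrigel to one part cell suspension, set for 20–30 minutes at 37°C, and add warm medium gently.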